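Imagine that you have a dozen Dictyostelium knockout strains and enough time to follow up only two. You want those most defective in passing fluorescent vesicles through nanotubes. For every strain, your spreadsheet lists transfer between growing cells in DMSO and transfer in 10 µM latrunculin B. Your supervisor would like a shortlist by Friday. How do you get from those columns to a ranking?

First, remeasure each background in 50 µM cytochalasin D. Why? In this organism, your latrunculin treatment boosts nanotubes around 25-fold, with microtubules as a possible scaffold. Subtract that column, and a strain that makes tubes readily could look like your most defective mutant.

Cytochalasin should leave no visible tubes, even with latrunculin B present. The evidence is sparse, and mutants may differ, so check each strain live under latrunculin with and without cytochalasin. Then rank by vehicle minus cytochalasin, relative to the parent strain, remembering that you are ranking cytochalasin-sensitive transfer.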